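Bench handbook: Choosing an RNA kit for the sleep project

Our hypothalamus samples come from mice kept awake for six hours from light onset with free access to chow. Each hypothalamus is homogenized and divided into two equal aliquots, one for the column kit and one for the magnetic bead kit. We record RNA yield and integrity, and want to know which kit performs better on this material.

Mice kept awake can lose about 5% of their weight or eat extra, which confounds comparisons with sleeping mice. Labs differ, so check intake and time-matched weight before attributing anything to sleep. Here, both kits receive the same homogenate, so energy balance cannot differ between them and no feeding controls are needed.

1. Extract paired aliquots in one session, so that storage time is equal.
2. Analyze yield and integrity as paired differences, because this removes variation between mice.
3. Choose the better performer, since a consistent difference reflects the extraction.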